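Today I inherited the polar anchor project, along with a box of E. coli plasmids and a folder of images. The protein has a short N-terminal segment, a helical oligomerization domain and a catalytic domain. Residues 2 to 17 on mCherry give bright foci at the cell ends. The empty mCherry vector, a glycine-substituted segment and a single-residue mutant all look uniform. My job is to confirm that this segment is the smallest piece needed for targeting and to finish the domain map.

I first need to ask what those uniform controls exclude. They tell me the sequence matters, but none presents an intact segment without mCherry. The truncation removed the oligomerization domain, and mCherry seems able to self-associate weakly in bacteria. If the segment holds on only when paired, the tag could be supplying that pairing, and I would see exactly these images.

So my priority is to change the tag's tendency to pair while holding everything else steady. I'll put the segment on superfolder GFP with arginine at 206 for a strict monomer. I must sequence our stock, which may have the original valine. Then I'll make two dimerizing versions, V206A and N149Y, with the same linker at the same end. If they agree, a quirk of one substitution is unlikely.

I also need each GFP unfused, plus the whole protein on the monomeric GFP to show that it gets to the pole without help.

Unequal expression could fool me, since weak partners associate more at higher concentrations. I'll blot for intact fusions and match their levels before imaging. My score will be cells with foci divided by all fluorescent cells, from about 100 cells in each of three cultures.

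I'll decide the map labels now. If the monomer forms foci, the segment "needs no added dimerizer," though it might pair on its own. If only the dimerizing GFP fusions do, with unfused tags diffuse, it is "sufficient when dimerized," and I'll try restoring the monomer's foci with a leucine zipper. If mCherry alone works, the label is "tag-dependent, cause unknown."

I shouldn't assume the old images mislead, because the case against mCherry is thin and largely inferred. Nor would rescue tell me how many subunits the native protein has. Whether the segment retains any function is a separate experiment.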